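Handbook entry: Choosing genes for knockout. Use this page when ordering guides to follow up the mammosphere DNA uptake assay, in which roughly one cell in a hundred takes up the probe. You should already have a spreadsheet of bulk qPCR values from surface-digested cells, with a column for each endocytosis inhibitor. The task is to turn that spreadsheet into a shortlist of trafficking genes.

These values sum DNA in rare competent cells and DNA entering drug-damaged cells. The latter apparently survives digestion and can multiply readings five- to thirtyfold.

1. Retest every drug on mammospheres with an impermeant dye present, because damage depends on cell type.
2. Divide the newly leaky fraction by the competent fraction, then multiply by leaky cells' relative probe brightness. This estimates the false signal, with control equal to one.
3. Shortlist genes only where that estimate is far below the expected drop, since leakage conceals real targets.
4. Examine the cells too, because this check remains unproven.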